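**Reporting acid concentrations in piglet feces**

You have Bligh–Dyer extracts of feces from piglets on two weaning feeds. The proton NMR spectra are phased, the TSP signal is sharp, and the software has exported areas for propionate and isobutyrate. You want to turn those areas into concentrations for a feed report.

**Check:** Overlay the spectra at 1–5 ppm. Diverging baselines indicate broad background that inflates areas unequally, however sharp TSP looks.

**Fix:** Pass samples through well-rinsed 3 kDa filters and reacquire. If you cannot filter them all, filter matched aliquots from each feed. Subtract from every unfiltered point the lowest intensity within ±W, then zero a signal-free region. Start at W = 175 Hz and adjust until baselines match the filtered aliquots. Reintegrate with one W throughout, avoiding water.

**Verify:** Accuracy is unproven, so confirm important values by standard addition.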